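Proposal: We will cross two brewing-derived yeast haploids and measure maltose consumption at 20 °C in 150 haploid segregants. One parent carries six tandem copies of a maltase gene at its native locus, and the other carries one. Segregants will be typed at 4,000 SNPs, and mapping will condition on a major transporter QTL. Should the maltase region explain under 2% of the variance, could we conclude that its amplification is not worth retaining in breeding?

Review: The design follows a repeated sequence entirely through its neighbours. Neighbouring markers preserve a record of descent even when the repeat between them has grown or collapsed, so variance explained by descent can fall well short of variance explained by dose.

If segregants with the six-copy parent's SNPs often carry fewer maltase genes, the region will look weaker than the amplification is, and you may abandon something valuable. Such masking can occur within a single malaria parasite cross. For this yeast array it is only a suspicion, which a plot of copy number by flanking haplotype would settle.

Please add a quantitative PCR count for every segregant, sampled from its assay culture. If the counts match the parents', your scan is adequate for the average effect. Otherwise, estimate the effect per measured copy separately for each transporter allele, since extra enzyme might help in only one background. Repeat the test among carriers of the amplified haplotype to distinguish dosage from linked variants. Drop the amplification only if the confidence intervals rule out a gain that would matter to a brewer.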